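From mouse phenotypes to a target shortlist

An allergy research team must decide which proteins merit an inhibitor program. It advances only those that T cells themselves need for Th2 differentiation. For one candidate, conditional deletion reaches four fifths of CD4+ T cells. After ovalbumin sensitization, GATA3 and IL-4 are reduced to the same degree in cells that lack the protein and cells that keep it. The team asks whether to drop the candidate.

Dropping it would be premature. Responding T cells supply IL-4 for one another, so widespread deletion may also stall the intact minority. Equal impairment is therefore compatible with an intrinsic requirement, although evidence for this masking is slim.

Base the decision on chimeras given equal parts distinguishable wild-type and mutant marrow, sensitized at least eight weeks later. Compare donors within each animal. Keep the candidate if mutant cells fail while wild-type cells respond well, and downgrade it if both respond normally. If neither responds, repeat with more wild-type marrow.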